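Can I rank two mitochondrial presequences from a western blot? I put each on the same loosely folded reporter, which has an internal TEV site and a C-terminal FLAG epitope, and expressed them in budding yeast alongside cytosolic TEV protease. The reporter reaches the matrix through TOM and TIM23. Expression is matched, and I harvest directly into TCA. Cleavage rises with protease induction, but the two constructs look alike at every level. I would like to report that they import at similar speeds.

Best answer: Yes, that is a reasonable reading. It depends on import ending the reporter's exposure to protease, so the route matters.

That assumption can fail in peroxisomes, which accept folded proteins with partners attached. TEV protease probably travels in on its substrate and cuts it there, making fast and slow tags look alike. In that setting you would image where the fragment severed from the tag ends up.

Your reporter, however, passes through TOM and TIM23 as an unfolded chain. Any bound protease is left outside, so TEV cleavage reflects time spent in the cytosol.

Go ahead with densitometry. For each lane, divide the TEV product by the total FLAG signal to get c, counting both precursor and presequence-processed reporter as uncut by TEV. Since c = k_cut/(k_cut + k_import), the ratio k_import/k_cut is (1 − c)/c. Compare replicates at a shared induction level that gives partial cleavage, keeping the bands unsaturated. Matching ratios support similar import speeds, within the scatter of your replicates.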